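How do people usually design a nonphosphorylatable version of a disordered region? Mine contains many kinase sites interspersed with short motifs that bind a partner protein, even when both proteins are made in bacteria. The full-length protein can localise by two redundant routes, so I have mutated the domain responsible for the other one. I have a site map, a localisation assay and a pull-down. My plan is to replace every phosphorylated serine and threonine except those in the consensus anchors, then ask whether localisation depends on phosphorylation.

The most important change is to protect everything the partner holds. A consensus anchor is only part of that footprint, and an alanine beside it can weaken binding for reasons unrelated to phosphate. Mild defects in neighbouring motifs can add up. With your backup route gone, they may abolish localisation while the pull-down still gives a band.

First, map each footprint, preferably from a structure. DYNLL1, for example, has a three-residue anchor but holds about eight residues, and replacing a serine five positions upstream can weaken its grip. For that partner, reserve the anchor, at least five residues before it and a little sequence after it. Other partners need their own boundaries. Reserve uncertain positions too.

Second, put alanines only at sites outside the footprints in your main construct. Within a footprint, even a conservative substitution or a change to the adjacent kinase-recognition residue might disturb binding.

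Third, examine the reserved sites in their own constructs, individually and in combination. A construct meant to test one motif must not carry a flanking change at another, or you will assign two effects to one site.

Fourth, run the parent and an anchor-disabled control beside all variants. Quantify the pull-down so that partial losses show, and assess localisation with the redundant route disabled. Normal localisation with that route intact cannot establish that a substitution is harmless.

Fifth, compare binding before and after kinase activation. If it does not change, suspect that a binding-defective mutant has an altered contact surface. Evidence for this mechanism is limited and partly inferred, so also compare unphosphorylated wild-type and mutant fragments. Any difference between those cannot come from missing phosphate.

A main construct that localises normally shows that the removed sites are unnecessary for localisation, leaving the reserved sites open. When localisation and binding decline together, withhold any claim about phosphorylation until you have independent support.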